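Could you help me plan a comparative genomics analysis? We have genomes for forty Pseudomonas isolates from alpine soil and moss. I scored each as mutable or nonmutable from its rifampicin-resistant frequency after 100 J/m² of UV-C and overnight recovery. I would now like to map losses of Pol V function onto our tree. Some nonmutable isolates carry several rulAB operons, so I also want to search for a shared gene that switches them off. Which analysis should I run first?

Recheck the nonmutable labels first, because both analyses depend on them. Your dose can conceal mutability, probably through excessive killing, and isolates with several rulAB operons can still be UV-sensitive. Near 5 J/m², some may show induction from a few fold to dozens of fold. Your present tree could be mapping UV sensitivity, and the suppressor may not exist.

1. Treat the negatives as inconclusive. Clear positives remain valid.
2. Retest independent mid-exponential cultures at 0, 2, 5, 10, 20 and 100 J/m² in uniform suspensions, including controls with and without Pol V.
3. Determine survival immediately, then recover overnight in darkness and measure resistant cells per viable cell.
4. Divide exposed by unexposed median frequencies, and use rank-based tests with multiplicity correction.
5. Add smaller doses wherever the lowest responds best or remains highly lethal. This range rests on little evidence, so let your curves adjust it.

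Then map the revised phenotypes, assigning "not detected" only after testing low doses with good survival. Call the trait UV mutability, since modest induction occurs without Pol V. Confirm any polymerase assignment by deletion and complementation.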